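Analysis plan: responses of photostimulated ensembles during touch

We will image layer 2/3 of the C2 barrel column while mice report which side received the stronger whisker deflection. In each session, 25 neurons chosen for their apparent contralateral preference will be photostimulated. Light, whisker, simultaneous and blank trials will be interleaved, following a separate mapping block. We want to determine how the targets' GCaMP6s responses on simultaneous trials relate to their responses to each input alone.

An ensemble of 25 chosen for tuning will probably still be mostly untuned, because few cells respond strongly to both light and touch. Its average would suggest that inhibition reduces every response, although well-driven cells generally reach the linear sum. We will therefore split targets before averaging.

From the mapping block, we will compute the area under the ROC curve (AUC) between sides for preference. Responsiveness will be 2 × AUC − 1, using stimulus versus blank trials.

For each class and session, we will measure the mean light response P, whisker response S and combined response C. Well-driven contralateral cells will be predicted at P + S, with no discount. Untuned and ipsilateral cells will be predicted at P + S − 0.1 ΔF/F.

That allowance is provisional, so we will estimate D = P + S − C ourselves and plot it against responsiveness, expecting it to approach zero at high scores. Non-targeted neighbours will not serve as unaffected controls, since photostimulation also reduces their sensory responses. We will not interpret additive fluorescence as proof that spikes add or that inhibition is absent.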